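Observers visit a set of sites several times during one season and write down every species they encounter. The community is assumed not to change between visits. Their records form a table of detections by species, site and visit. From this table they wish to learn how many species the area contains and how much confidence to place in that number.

A record arises when a species occupies a site, with probability ψ, and is detected, with probability p per visit. Across J visits and S sites, it therefore goes unrecorded with probability [1 − ψ(1 − (1 − p)^J)]^S. Average this over a pilot fit's community distributions.

Data augmentation counts species by summing inclusion indicators. With averages near zero, these can barely move in JAGS under a Beta(0.001, 1) inclusion prior, pushing richness R-hat beyond 1.5 despite long runs. Vary starting indicators, inspect traces, check hyperparameters separately and report sticking. Above roughly 15–20%, expect better mixing but wide, often inflated estimates.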